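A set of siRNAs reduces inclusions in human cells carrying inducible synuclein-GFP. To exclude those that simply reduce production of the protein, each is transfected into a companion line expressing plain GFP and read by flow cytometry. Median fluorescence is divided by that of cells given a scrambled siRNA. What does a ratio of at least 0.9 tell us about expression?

Let U be the background-subtracted fluorescence of induced, untreated cells. A hit gives hU. The scrambled siRNA gives cU, where c need not be 1, because a chance match to one host transcript may lower expression.

The measured ratio is therefore r = h/c, so h = rc. Requiring r ≥ 0.9 ensures only that h ≥ 0.9c. If c were 0.7, a hit losing 37% of its expression would pass. Counting more cells cannot help, since every ratio shares the denominator.

You must therefore measure c. Run untreated cells, the scrambled siRNA and an unrelated control siRNA together, induced identically. Estimate each control's ratio to untreated cells, with confidence intervals from independent transfections.

If all agree well within 10%, keep your calls. If both controls are equally low, suspect the treatment generally and keep a dose-matched baseline. If only the scrambled siRNA is low, use rc provisionally, then retest fluorescence and inclusions against a validated control.

The screening evidence is one qualitative fly cell report, so let your own comparison decide.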